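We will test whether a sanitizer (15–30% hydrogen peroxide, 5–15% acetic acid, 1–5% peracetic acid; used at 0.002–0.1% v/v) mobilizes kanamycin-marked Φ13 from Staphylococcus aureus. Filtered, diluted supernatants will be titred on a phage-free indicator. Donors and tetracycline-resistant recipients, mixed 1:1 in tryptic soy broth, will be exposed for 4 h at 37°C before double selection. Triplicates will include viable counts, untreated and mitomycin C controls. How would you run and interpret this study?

Oxidants can induce a prophage through DNA damage, but could also inactivate released particles and conceal that induction. The highest dose supplies roughly 150–300 mg/L peroxide and 10–50 mg/L peracetic acid, and the lowest fifty times less. Hiding a tenfold induction would require destroying 90% of the phage. Rich broth consumes peracetic acid and staphylococcal catalase removes peroxide, while phage release takes roughly an hour or more, so such losses are unlikely at doses the cells survive. Dilution also makes interference with the indicator unlikely. A known phage spike into treated culture filtrate would check the top dose.

Killing of donors or recipients could also lower yields, but the viable counts will reveal losses large enough to matter.

The study can therefore run as planned, with fresh sanitizer, consistent starting density and prompt titration. Report plaques per millilitre alongside donor survival, and double-resistant colonies per surviving recipient, confirming that a sample are recipients carrying Φ13. Increases in both over the untreated baseline support mobilization, while more plaques alone indicate induction without demonstrated extra transfer. Baseline values with a working mitomycin C control mean no detectable mobilization above the spontaneous level, and declines that track viability indicate toxicity.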